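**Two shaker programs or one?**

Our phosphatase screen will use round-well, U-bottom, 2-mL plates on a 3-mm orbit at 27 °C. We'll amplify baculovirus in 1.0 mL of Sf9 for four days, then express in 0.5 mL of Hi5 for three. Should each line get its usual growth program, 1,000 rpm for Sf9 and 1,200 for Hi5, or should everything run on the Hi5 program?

**Accepted answer**

Assigning speeds by cell line assumes that each line stays the same size. Anything that expands in suspension can outgrow the mixing that supported it, since settling depends on the square of its width.

During amplification, your Sf9 become swollen, faster-sinking cells. Meanwhile, 1,000 rpm supplies only about 70% of the acceleration of 1,200. Expect settling and inconsistent virus stocks, which would distort your ranking of phosphatases however well the Hi5 were mixed.

Use one program. Infected Sf9 also need about 1,200 rpm with this plate and orbit, so set it for growth, transfection, amplification and expression. Late in the first amplification, examine the wells as soon as the platform stops, and confirm that no pellet has formed before passing the virus on to Hi5.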